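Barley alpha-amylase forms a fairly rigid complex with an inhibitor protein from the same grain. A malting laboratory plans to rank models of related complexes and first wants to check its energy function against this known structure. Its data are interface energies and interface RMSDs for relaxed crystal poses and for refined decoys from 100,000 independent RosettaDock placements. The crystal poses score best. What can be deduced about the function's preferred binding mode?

Generate competing poses by replica exchange before deducing anything. The need follows from how decoys arise.

Refinement reaches a funnel only from about 3–4 Å interface RMSD. Let p be the chance that one short search delivers a pose that close. Then N independent starts miss the funnel with probability (1 − p)^N, approximately exp(−Np). A deep funnel can have tiny p, whereas the crystal pose is placed inside its own. The native can therefore win under a faulty function. When Np is small, both halves of a run probably miss the funnel and so agree, while polishing other basins adds nothing.

Better access requires escape from local traps. Simulate low-resolution rigid-body motion at three temperatures spanning bound to unbound, with separation restrained. Accept neighbouring swaps with probability min{1, exp[(1/kTi − 1/kTj)(Ei − Ej)]}, where E is each replica's energy, and tune for about 25% acceptance. Refine all cooler-level poses with interchain scores up to +10, treating the native identically.

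One clearly deeper false basin establishes failure. A clearly lowest native, with repeated rebinding and agreement across four independent simulations, supports only a provisional pass, because coarse scoring may steer away from all-atom minima.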